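Warmed to 37°C, a solution of the detergent Triton X-114 splits into two layers, and lipid-anchored proteins collect in the oily one. Aggregated proteins partly remain in the watery layer, probably with their lipids enclosed, until guanidine unfolds them. The general point is that an assay responds to a feature only when it is exposed.

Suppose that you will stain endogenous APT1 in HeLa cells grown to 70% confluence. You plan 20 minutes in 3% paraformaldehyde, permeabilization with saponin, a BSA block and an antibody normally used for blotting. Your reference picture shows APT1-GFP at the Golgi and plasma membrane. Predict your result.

This plan also probes a single feature of a protein left folded and packed among others. Whatever shields that feature lowers the apparent amount.

| Part | Anchor test | APT1 staining |
|---|---|---|
| Feature sought | Lipid | Epitope |
| Detector | Detergent layer | Antibody |
| Probable obstacle | Aggregation | Masking in fixed cells |
| False conclusion | No anchor | No protein |

You may therefore see little or nothing. Ordinary Triton X-100 staining can miss endogenous APT1, and the milder saponin is unlikely to do better.

Two facts must be learned, as the comparison can't supply them. Denaturing retrieval can reveal APT1 as mainly mitochondrial, and the reference pattern is apparently an effect of the fluorescent tag, so it shouldn't steer your protocol.

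Replace permeabilization with 30 minutes in 5% SDS in Tris-EDTA, pH 9.0, and 5 minutes at 95°C. Wash out the SDS before blocking. Other laboratories report mixed results, so compare this with ordinary staining, checking for overlap with mitochondrial TOM20 and for loss of signal after knockdown.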